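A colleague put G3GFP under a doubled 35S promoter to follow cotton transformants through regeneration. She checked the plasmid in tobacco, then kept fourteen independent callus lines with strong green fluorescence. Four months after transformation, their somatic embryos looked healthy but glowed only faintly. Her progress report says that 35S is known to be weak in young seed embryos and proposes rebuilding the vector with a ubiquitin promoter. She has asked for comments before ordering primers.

Bright callus followed by faint embryos can arise from the fluorescent protein itself. In cotton, G3GFP pales as cells differentiate, whereas sfGFP and Clover remain strong in an otherwise identical construct. The mechanism is unknown, and neither tobacco nor callus reveals the difference. The report's argument from seed embryos does not carry over, because doubled 35S can drive strong fluorescence in four-month somatic embryos.

I recommend keeping the promoter and replacing G3GFP with sfGFP. She should regenerate several independent lines of each construct together, photographing callus, embryos of matching stage and regenerated organs at fixed settings. After subtracting empty-vector background, she should divide G3GFP brightness by sfGFP brightness at each stage. A ratio that drops across lines after differentiation implicates the variant. Only if both fade should attention turn to the promoter or tissue.

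This check matters because the known ranking is qualitative, comes from one cultivar and does not exclude insertion effects. Meanwhile, her fourteen lines need PCR and a western blot before anyone calls them silenced.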